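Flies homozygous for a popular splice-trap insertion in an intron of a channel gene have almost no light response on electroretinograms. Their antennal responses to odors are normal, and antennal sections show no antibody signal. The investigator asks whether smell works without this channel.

The exons survive insertion, so remaining channel roughly equals normal output multiplied by the fraction of transcripts skipping the cassette. Any neuron needing less than that responds normally. Blindness therefore cannot prove complete loss, and normal smell shows independence only when the remainder is zero.

It follows that you should make a germline deletion, verify protein loss by western blot, and repeat both recordings at matched age and background. Leakage is only inferred until you assay normally spliced transcript. Since sections can miss protein, also image whole olfactory neurons across development with a tagged allele.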